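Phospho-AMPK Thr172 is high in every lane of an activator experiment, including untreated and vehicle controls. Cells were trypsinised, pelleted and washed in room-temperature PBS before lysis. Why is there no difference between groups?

The harvest has most likely activated AMPK in every sample. Trypsinisation, pelleting and washing in glucose-free PBS stress the cells, and Thr172 phosphorylation can rise within seconds to minutes, leaving little room to see an activator effect.

Next time, lyse directly on the plate, one plate at a time. Put it on ice, aspirate, rinse for a few seconds with ice-cold PBS, and immediately add cold lysis buffer containing protease inhibitors, 50 mM NaF, 5 mM sodium pyrophosphate and 1 mM EDTA. About 100 to 150 µL suits one well of a six-well plate. Scrape and clear at 4 °C. If you need cell counts, take them from a parallel well.

To confirm the cause, compare both harvest methods using vehicle and a positive control, such as 1 µM oligomycin for 30 minutes. Direct lysis should lower the vehicle signal. Blot for total AMPK and phospho-ACC Ser79 too, since direct activators can increase ACC phosphorylation with little change at Thr172.

If the baseline stays high, the cultures may already be stressed, so use them at 70 to 80% confluence and feed two hours before treatment. Also try a shorter exposure or less protein to exclude signal saturation. Lysing straight into hot SDS buffer is a good fallback because it stops kinases and phosphatases almost instantly.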